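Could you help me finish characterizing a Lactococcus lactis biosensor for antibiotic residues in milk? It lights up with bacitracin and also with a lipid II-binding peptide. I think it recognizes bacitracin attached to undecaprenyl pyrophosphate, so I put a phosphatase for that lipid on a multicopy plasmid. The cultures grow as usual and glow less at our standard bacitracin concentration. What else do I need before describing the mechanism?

Start by measuring sensitivity, because surplus phosphatase can cut brightness by half for unrelated reasons, even in thriving cultures.

1. Delete the main phosphatase, if tolerated. Raising the lipid pool may be more revealing than draining it.
2. Run complete subinhibitory dilution series of both drugs on parent, mutant and plasmid strains.
3. Normalize each curve to its own range and estimate the EC50, the dose giving half-maximal light.
4. Claim target dependence only if bacitracin's EC50 moves while the peptide's stays put.

This approach has a mixed record elsewhere, so confirm in Lactococcus that restoring the gene reverses the shift.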